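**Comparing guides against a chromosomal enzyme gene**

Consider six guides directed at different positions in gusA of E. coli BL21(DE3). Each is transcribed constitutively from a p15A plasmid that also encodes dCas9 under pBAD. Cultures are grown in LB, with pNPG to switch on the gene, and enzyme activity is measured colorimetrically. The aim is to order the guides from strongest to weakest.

Grow these cultures without arabinose. The promoter's background output can yield enough dCas9 for a good guide to reduce activity around 100-fold. The customary 0.2% dose depresses GusA on its own, mimicking knockdown and leaving little range for ranking, even with matched controls.

Verify each new construct in a pilot. Adding 1 mM pNPG should raise no-guide activity about two orders of magnitude, and strong guides should largely cancel that increase. Reserve arabinose for cases in which every guide performs poorly. No harmless dose is established, so titrate from very low concentrations while checking control activity.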